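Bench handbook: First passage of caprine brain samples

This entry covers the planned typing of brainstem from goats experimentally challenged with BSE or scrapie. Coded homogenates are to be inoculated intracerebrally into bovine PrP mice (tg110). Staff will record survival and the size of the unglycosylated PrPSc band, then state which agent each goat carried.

1. Add ovine ARQ and VRQ mice, because roughly three quarters of transmitting classical scrapie isolates give BSE-like 19K in bovine PrP mice.
2. Multiply fraction positive by a mean-survival score to compare lines: 1.00 (under 200 days), 0.83 (200–299), 0.67 (300–399), 0.50 (400–499), 0.33 (500–599) or 0.17 (longer).
3. Blot brains individually, since goat BSE also gives 21K in some tgShpIX ARQ mice.
4. Call BSE when VRQ trails both other lines by about 0.5 or more and tg110 blots are mostly diglycosylated, because scrapie-derived 19K is much less glycosylated.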